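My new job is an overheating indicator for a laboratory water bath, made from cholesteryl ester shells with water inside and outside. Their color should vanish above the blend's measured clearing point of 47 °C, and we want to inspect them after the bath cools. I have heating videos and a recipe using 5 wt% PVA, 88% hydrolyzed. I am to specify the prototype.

Heating videos cannot tell me whether anything will remain to inspect. With this PVA, cholesteric shells can survive clearing yet burst seconds after order returns. I will specify 5 wt% PVA of at least 98% hydrolysis in both water phases, without promising that uniform color will come back. The evidence is qualitative and comes from one mixture family, so our esters may be more forgiving. I will film a small sample through heating and cooling and compare intact counts before and after. Reuse is unproven, so I will recount after every cycle.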